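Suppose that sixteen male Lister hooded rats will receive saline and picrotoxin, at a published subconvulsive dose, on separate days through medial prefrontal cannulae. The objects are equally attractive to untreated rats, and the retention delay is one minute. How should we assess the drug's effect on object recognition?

Object bias is the obvious worry, but these objects are already matched. More interesting is the borrowed dose, since a treatment that disturbs an animal while it learns can imitate forgetting.

For that to happen, the drug must disturb behaviour from the site infused. In the ventral hippocampus, a supposedly subconvulsive 150 ng per side, or even 100 ng, can produce seizure signs and reduce sampling in unstressed rats. Laboratories differ, so anyone infusing there should check.

These cannulae, however, enter the medial prefrontal cortex, where such infusions produce no visible signs in this strain. Use the ordinary design. Counterbalance treatment order and object position, supply fresh objects each session, and compare (novel − familiar)/(novel + familiar) directly between treatments.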